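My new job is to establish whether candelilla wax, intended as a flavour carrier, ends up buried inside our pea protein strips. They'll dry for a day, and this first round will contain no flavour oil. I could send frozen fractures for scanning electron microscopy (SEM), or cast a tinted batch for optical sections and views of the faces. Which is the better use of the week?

Losing volatiles in the vacuum is the obvious concern, but there's no flavour in this round to lose. What bothers me is identifying an ingredient by its silhouette. That works while it stays in lumps, and can fail once it spreads against something else.

So the fracture would show me the buried wax and might conceal the exposed wax, flattering our encapsulation. These films can look compact and unlayered in SEM, globules and all, with wax nonetheless concentrated along the top and bottom. Probably there's too little relief to mark the transition.

I'll take the second route. Sudan III goes into the wax before emulsifying, and drying stays the same. I'll compare sections with a wax-free strip by differential interference contrast at about 200×, checking both edges for colour. The SEM money can go on several fields of each face, underside included, at 1000–2500×. I'll report the wax as dispersed within the strip only if I find dye throughout, no bands and no surface crust.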